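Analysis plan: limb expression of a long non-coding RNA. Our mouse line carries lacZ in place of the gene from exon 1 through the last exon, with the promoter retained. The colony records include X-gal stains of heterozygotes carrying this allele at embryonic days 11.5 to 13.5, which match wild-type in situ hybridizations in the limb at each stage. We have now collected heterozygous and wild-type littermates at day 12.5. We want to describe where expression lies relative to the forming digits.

The first decision is whether stain can stand in for the RNA. A replacement beginning in exon 1 can knock out a non-coding gene yet fail to report it, even with the promoter intact. This is known from one locus, Hotair, and may reflect lost regulatory or splicing elements. It is a concern when an allele is untested or resembles a failed design.

Our exact allele already agrees with in situ hybridization in this tissue and at this age. We will therefore read the stain as usual, with no redesign or further validation.

1. Confirm genotypes, then stain heterozygotes and wild-type littermates together for up to 24 hours.
2. Photograph forelimbs and hindlimbs under fixed lighting, then section them.
3. Score digit condensations, interdigital tissue and ectoderm as strong, weak or lacking specific stain, using the wild types to define background.
4. Report how many embryos show each domain, counting each embryo once.

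Domains that recur in heterozygotes and are absent from wild types will be reported as sites of expression.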